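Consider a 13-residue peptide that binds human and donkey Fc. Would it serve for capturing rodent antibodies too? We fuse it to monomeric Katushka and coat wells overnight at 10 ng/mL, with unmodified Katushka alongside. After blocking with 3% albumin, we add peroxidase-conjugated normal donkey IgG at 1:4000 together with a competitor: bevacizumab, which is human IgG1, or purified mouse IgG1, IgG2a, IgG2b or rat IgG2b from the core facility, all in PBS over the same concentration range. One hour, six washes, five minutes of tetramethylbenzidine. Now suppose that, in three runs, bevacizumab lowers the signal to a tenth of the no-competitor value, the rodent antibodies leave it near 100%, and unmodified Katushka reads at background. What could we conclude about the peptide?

We could conclude that the peptide binds mouse IgG1, IgG2a and IgG2b and rat IgG2b weakly or not at all over this concentration range, so it would be a poor choice for capturing them.

Any antibody that occupies the peptide should keep labelled donkey IgG off it. Bevacizumab does so, removing 90% of the signal, and the background reading with unmodified Katushka assigns that signal to the peptide. Could the donkey conjugate be masking competition? We use it at the same dilution in every well, and human IgG1 competes readily, so a rodent antibody of similar affinity would have registered. Faulty rodent stocks are no more persuasive. Purified IgG is robust, and four separate preparations would all have to have lost nearly all their intact Fc to give these flat curves.

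We would therefore keep the peptide for human IgG1 and donkey IgG, and capture these rodent subclasses with protein G or an appropriate anti-mouse or anti-rat Fc antibody.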